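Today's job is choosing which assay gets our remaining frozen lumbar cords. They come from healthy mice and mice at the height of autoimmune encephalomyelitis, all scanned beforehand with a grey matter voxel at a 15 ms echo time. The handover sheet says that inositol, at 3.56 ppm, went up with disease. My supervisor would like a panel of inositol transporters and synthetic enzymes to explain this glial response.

That panel could spend our tissue on the wrong molecule. Glycine, an abundant transmitter here, overlaps myo-inositol and probably supplies most of the signal. It is therefore my leading explanation for the increase, and a glial response remains unproven. First I'll model the spectra with glycine and myo-inositol together, looking for a matching rise at 4.06 ppm before crediting inositol. I should be prepared for inositol to be unmeasurable, which would leave its change unknown. Since the evidence behind this reading is narrow, I'll reserve tissue for glycine chromatography before ordering any primers.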